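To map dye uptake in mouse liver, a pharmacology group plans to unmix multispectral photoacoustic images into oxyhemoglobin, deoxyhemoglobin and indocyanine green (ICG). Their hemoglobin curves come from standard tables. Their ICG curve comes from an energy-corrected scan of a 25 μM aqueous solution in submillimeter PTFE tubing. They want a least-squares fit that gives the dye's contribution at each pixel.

The fit models each pixel as a weighted sum of reference curves, so a wrong ICG curve can misassign signal between dye and blood. Start with how that curve was produced.

With instrument response G, the tube gives S(λ) = G(λ) × [A_free(λ) + A_wall(λ)]. Wall area per volume is 4/diameter, which favors the second term in narrow bores. ICG sticks to PTFE and seems to aggregate, evening out its two bands and moving its peak about 20 nm redward. Energy correction addresses only G, and the liver contains no PTFE.

To isolate G, scan absorbance-matched copper and nickel sulfate beside the dye and water in identical tubes. View the cross-sections, then take background-subtracted means that include the walls. Copper has no wall term, so its cuvette absorbance gives G = S_copper/A_copper, and therefore P = S × A_copper/S_copper.

If nickel's P reproduces its cuvette spectrum while ICG alone is ringed and shifted, replace the reference before fitting. The shift is too poorly established to subtract. Try serum-like medium or different tubing, and verify a filled cross-section and agreement with that solution's own cuvette spectrum. An 800 nm peak is insufficient, because both albumin binding and wall binding produce one.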